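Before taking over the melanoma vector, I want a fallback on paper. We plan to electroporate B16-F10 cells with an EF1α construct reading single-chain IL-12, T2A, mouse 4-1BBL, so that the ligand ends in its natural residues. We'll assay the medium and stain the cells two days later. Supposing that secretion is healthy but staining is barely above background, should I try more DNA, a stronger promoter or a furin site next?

All three options leave one thing untouched: a protein bound for export is translated immediately before a type II membrane protein. Position in a shared frame can decide whether a product reaches its destination, even when there is plenty of message. It may be that the first signal peptide commits the ribosome to the translocon and upsets insertion of a protein with a cytosolic N-terminus. I shouldn't treat that as proven.

Healthy IL-12 would already tell me that the DNA got in and the promoter worked. And with this pair, putting the cytokine first nearly abolishes ligand display. I could lose weeks raising the dose against a deficit of around a hundredfold. Rescue by a furin site is untested, so I can't count on that either.

My next move is to reverse the order, and I may as well start that cloning now. Full-length 4-1BBL will sit right after the Kozak sequence, with no added signal peptide and no stop codon. After T2A comes IL-12, with the signal peptide on p40, none on p35, and the final stop. Giving up the ligand's natural ending is much the smaller sacrifice.

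I'll compare this with separate plasmids at equal total DNA mass, by intact-cell flow cytometry and ELISA at about 48 hours, and then in a splenocyte co-culture. IFNγ may be several times lower than with separate plasmids. If so, I'll blot for uncleaved product, but won't abandon a well-expressed construct on the co-culture alone.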